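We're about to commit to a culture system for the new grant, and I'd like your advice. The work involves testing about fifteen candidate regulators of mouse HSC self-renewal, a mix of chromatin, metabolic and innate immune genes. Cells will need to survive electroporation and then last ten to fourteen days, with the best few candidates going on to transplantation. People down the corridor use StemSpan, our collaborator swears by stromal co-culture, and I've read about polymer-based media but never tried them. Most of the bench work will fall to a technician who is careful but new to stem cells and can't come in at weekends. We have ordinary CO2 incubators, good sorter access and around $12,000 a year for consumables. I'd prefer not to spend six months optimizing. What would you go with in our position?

I'd go with polymer-based PVA medium. It maintains transplantable mouse HSCs over two weeks, tolerates editing, and suits Monday, Wednesday and Friday feeding. It also keeps inflammatory cytokines low, which matters for your innate immune candidates.

1. Follow the Wilkinson and Yamazaki protocol, using Ham's F12 with 0.1% PVA (87% hydrolyzed), ITS-X, HEPES, glutamine and antibiotics, plus 10 ng/ml SCF and 100 ng/ml TPO, on fibronectin. Ordinary incubators work, although 5% oxygen is more selective for HSCs.
2. Expand sorted CD150+ CD48- LSK cells for one to two weeks, then electroporate Cas9 RNPs. Use synthetic guides, since in vitro transcribed ones trigger interferon and would confound your immune candidates.
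3. Test two guides per gene against a neutral cutting control, counting EPCR+ CD150+ LSK cells and comparing edited allele frequencies on days 3 and 14.
4. Allow six to eight weeks for training and a pilot, and transplant control cells early to confirm engraftment.

The main beginner's hazard is aspirating the loosely attached cells, so have your technician practice slow medium changes. Your budget should cover the screen if you buy TPO in bulk, but cost the transplant mice separately.

If homemade medium proves inconsistent, try a commercial polymer medium such as HemEx-Type9A. StemSpan suits experiments lasting a few days, as differentiation dominates by two weeks. It can also hide a need for basal interferon signaling, possibly because differentiating cells supply substitute cytokines, so retest any interferon-linked negatives from it in PVA. Stroma is worth its variability only if your question concerns the niche.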